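A control that pushes the measurement in the same direction as the treatment hides some of the treatment's effect.

In migration assays, immune cells sit in collagen with equal attractant added to the gel and the surrounding liquid. They should wander aimlessly, but can edge outward, perhaps because the gel holds back some attractant. Subtracting that movement undervalues their response to a real gradient.

In studies of dissociation, a quiet nature film often serves as the comparison for mirror gazing. Solitary viewing in a dim room itself promotes detachment, possibly through passive immersion, so the gap between the groups narrows.

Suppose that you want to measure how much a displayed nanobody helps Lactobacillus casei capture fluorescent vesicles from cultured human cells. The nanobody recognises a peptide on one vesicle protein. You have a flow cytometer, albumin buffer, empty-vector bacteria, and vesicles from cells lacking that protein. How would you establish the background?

Target-free vesicles are tempting, but removing one ingredient leaves a complex object that may generate signal by other routes.

| Part | Migration | Dissociation | Capture |
|---|---|---|---|
| Control | Uniform attractant | Film | Target-free vesicles |
| Own activity | Outward drift | Detachment | Possible adhesion |
| Underestimated effect | Steering | Induction | Nanobody binding |

There is a close precedent. Non-infectious HIV-1 particles lacking the envelope protein Env can stick to L. rhamnosus more than Env-bearing ones, probably through producer-cell glycoproteins binding bacterial lectins. Albumin does not prevent this, but 50 mM methyl-α-D-mannopyranoside reduces it about four- to sixfold and preserves nanobody capture.

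Your vesicles also carry glycoproteins, although the same sugar may not suit your strain. Test equal amounts of both vesicle types on both strains, with and without 9.7 mg/mL sugar during binding. If it works, target-free binding should become low on both while capture persists. Otherwise, vary the concentration or competitor. Take your background from empty-vector bacteria given target-bearing vesicles in the chosen buffer.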